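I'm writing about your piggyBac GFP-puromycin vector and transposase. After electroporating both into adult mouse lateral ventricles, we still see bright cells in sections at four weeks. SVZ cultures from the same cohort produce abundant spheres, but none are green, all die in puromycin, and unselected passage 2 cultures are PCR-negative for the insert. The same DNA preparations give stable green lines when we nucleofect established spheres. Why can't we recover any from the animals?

Most likely you transfected cells in the ependymal layer, which line the ventricle, stay bright because they rarely divide and don't form self-renewing spheres. Adult electroporation essentially misses the sphere-forming lineage, so a GFAP promoter, a longer wait or more mice is unlikely to help. Your stable lines validate the DNA, and the negative PCR argues against silencing.

- Stain existing sections for FoxJ1, S100β, GFAP and DCX. Mostly FoxJ1-positive green cells at the surface, with or without GFAP, would support this.
- A few green neuroblasts or olfactory bulb neurons wouldn't justify pooling and sorting. Electroporated cells make occasional neurons in vivo, but in culture they stall as tiny clusters that disappear on passaging.

For green lines, nucleofect early passage SVZ cultures. For labeling in adults, give tamoxifen to GFAP-CreERT2 reporter mice, accepting that other astrocytes also recombine. To deliver your own construct, electroporate at P0 to P2, when radial glia line the ventricle, or inject lentivirus into the SVZ if you need adults.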